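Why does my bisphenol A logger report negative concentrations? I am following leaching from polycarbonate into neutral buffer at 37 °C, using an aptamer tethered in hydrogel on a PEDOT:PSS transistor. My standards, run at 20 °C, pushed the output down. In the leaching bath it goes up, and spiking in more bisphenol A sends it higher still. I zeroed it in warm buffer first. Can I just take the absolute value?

No, you need a calibration made at 37 °C. Bisphenol A is essentially uncharged in your buffer, so the device senses how binding reshapes the DNA. An aptamer that compacts on binding when cool can extend on binding when warm, turning a fall into a rise. Zeroing only removes an offset, and absolute values wrongly assume that amplitude and affinity stay the same.

Using that device and your leaching buffer, run increasing standards at 20, 25, 30, 35 and 37 °C. Start each series from a steady baseline, give each dose about 15 minutes, and do three repeats plus a nonbinding-DNA control.

At each temperature, fit the signed change S against concentration c with S = Smax·c/(K + c). If the rise is reproducible and absent from the control, use the 37 °C values in c = K·S/(Smax − S), staying below saturation. Keep the bath away from any intermediate range where the signal disappears.

Such reversals are known from cortisol aptamers, so verify yours with nonfaradaic impedance. Gel capacitance should drop as output climbs.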